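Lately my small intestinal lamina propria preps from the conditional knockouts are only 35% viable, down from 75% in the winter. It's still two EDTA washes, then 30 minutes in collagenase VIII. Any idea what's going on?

I'd suspect the collagenase first, especially if you've changed bottles since winter. Type VIII is crude, and its protease activity varies enough between lots that the same weight can overdigest. Try 0.5, 0.75 and 1 mg/ml, freshly dissolved, for 15 to 20 minutes, with about 50 µg/ml DNase I, then quench in cold medium with 10% serum.

Next is the mice. If the knockouts are now older, or their flora has changed, they may have inflamed guts that give poorer preps. Third is handling, since a warmer room or bigger batches make delays more damaging. Take only two or three mice at a time, keep tissue in ice-cold medium with serum, and remove all the fat.

To separate these, prep a knockout beside a Cre-negative littermate, splitting each gut lengthwise between your current collagenase and another lot. If the loss follows the lot, it's the enzyme. If only the knockout is poor, check histology and faecal lipocalin-2. If everything is poor, remake the buffers and check that the shaker is really at 37°C, then fall back on Liberase TL, which is more consistent.

Before using any mice, compare viability within the CD45-positive gate in your old and new files. If that's unchanged, you're probably carrying over dying epithelium and just need more thorough shaking and rinsing after the EDTA.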